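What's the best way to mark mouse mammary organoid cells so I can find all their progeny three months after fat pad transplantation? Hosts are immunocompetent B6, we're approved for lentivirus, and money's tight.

I'd use organoids from a B6 mouse with a ubiquitous reporter, such as Rosa26-mTmG, if a neighbouring lab can spare a female. Every cell is red without Cre, and you avoid both virus costs and lentiviral silencing.

The main risk over three months is rejection, since fluorescent proteins are foreign antigens. Ideally, use hosts tolerant to your marker, or pilot a few glands against unlabelled organoids in separate mice.

- If you must label existing organoids, use EF1α-EGFP lentivirus, as EGFP is only weakly immunogenic in B6. Avoid CMV, which silences, and omit luciferase and resistance genes, which add antigens. Infect dissociated cells at an MOI of about 5 to 10, recover for several days and sort. Some progeny may still go dark.
- If labelled grafts are rejected, use tolerant hosts, or put unlabelled cells into fluorescent hosts and identify donor epithelium by its lack of colour.

Inject roughly 10,000 to 50,000 cells in 10 µl of 25 to 50% Matrigel into cleared fourth fat pads of three-week-old females. Whole-mount the removed piece to confirm clearing.

At harvest, image the fresh gland, then stain sections for the reporter with K8 and K14 to check that both lineages kept the label.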